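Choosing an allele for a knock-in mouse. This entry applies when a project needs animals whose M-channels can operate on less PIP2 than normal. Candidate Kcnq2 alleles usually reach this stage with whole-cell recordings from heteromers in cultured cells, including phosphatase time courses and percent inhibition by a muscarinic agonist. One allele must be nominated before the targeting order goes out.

A channel can withstand both kinds of depletion and still require extra PIP2.

1. Record candidates and wild type at saturating voltage, with and without PIP5K, because raising PIP2 exposes unmet need. Match DNA amounts and subunits.
2. Divide mean current density with kinase by that without. Larger ratios suggest weaker apparent affinity.
3. Favor healthy basal current and a small ratio, because low, fully rescuable current indicates the opposite phenotype.
4. File decay and recovery under kinetics, since slowness can mislead.
5. Verify your nominee by diC8-PIP2 titration in excised patches, because this guidance rests on few mutants.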